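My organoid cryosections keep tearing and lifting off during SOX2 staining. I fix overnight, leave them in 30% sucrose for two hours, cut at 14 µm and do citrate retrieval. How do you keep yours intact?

The two hours in sucrose is the likeliest cause of the tearing, because incomplete infiltration lets ice damage the tissue. Leave the organoids in 30% sucrose at 4 °C until they sink, usually overnight to 48 hours. Blot off the excess, let them sit in OCT for 30 minutes, and freeze in isopentane chilled on dry ice. Cutting at 14 µm is fine, at about -20 °C with a fresh blade.

Lifting usually comes from hot citrate acting on poorly attached sections. Use charged slides such as Superfrost Plus and dry them for one to two hours at room temperature before staining or freezing. Retrieve at 80 to 90 °C for 15 to 20 minutes without boiling, let the slides cool in the buffer, and wash gently.

You may be able to drop retrieval altogether. SOX2 generally stains well without it after one to two hours in 4% PFA at 4 °C, with 0.3% Triton in the blocking buffer.

To locate the damage, inspect a freshly cut section, then stain neighboring slides with and without retrieval. Holes or cracks from the outset point to freezing or cutting, while loss only after citrate points to adhesion. If sections still break up, embed in 7.5% gelatin with 10% sucrose, which supports fragile organoids better.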